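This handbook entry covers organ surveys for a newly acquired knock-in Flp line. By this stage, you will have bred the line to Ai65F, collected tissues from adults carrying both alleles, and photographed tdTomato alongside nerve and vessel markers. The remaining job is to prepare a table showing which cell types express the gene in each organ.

1. Photograph every surveyed organ in Ai65F-only mice, matching copy number, staining and exposure, because background varies between organs.

2. Meanwhile, regard red tracheal, bladder and gut vessels as probable background, since they can reproducibly make tdTomato without Flp. Evidence is limited, so let your controls decide.

3. Omit labeling shared by both genotypes, because it demonstrates neither present nor past expression.

4. Check dark cells for transcript before entering "absent," because one cross can capture most expressing cells in one tissue and few elsewhere.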